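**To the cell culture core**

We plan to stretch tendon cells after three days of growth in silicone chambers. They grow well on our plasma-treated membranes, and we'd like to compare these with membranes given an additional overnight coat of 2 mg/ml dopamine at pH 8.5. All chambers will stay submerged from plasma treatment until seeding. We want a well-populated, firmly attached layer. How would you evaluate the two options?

**Reply**

Silicone turning hydrophobic again is the familiar hazard, but keeping it submerged should limit that. Your request does, however, contain two goals that are easily treated as one. How tightly cells grip and how quickly they multiply are separate properties, and changing their substrate can push them in opposite directions.

If we chose on grip alone, you might begin stretching with a sparser layer than you had before. If we used only a late viability reading, we might reject a useful coating as toxic.

Substantial polydopamine alone can lower metabolic signal on plasma-treated silicone, and on culture plastic it can give a higher signal for roughly 12 hours and a lower one over 24–72 hours. More cells attach, but contact slows their division while leaving activity per cell intact. Free polydopamine has no such effect, and the cause remains open. Experience elsewhere is mixed, so we should check with your tendon cells.

Please send membranes of both types. We'll assess adhesion as the fraction retained after inverted centrifugation at 900 g for 10–15 minutes. Separate, sparsely seeded pieces will get blank-corrected CCK-8 and DNA measurements at 8, 24, 48 and 72 hours, plus an EdU pulse. If the coating holds better but slows growth, use the measured doubling time to adjust your seeding or delay stretching.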